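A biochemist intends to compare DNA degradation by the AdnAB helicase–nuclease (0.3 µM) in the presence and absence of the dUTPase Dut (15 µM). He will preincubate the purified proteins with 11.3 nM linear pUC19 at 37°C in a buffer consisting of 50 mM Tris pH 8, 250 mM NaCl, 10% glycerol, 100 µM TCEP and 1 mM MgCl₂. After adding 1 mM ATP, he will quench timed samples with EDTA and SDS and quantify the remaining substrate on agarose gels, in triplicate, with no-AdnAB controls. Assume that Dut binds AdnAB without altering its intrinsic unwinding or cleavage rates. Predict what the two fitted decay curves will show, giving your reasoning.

What we measure on the gel is surviving full-length DNA, so Dut could alter the curve by changing either the amount of active enzyme or its access to ends. We have about 23 nM ends and 300 nM AdnAB, a thirteenfold excess.

Could 15 µM of any protein speed digestion by stabilizing AdnAB or keeping it off the tube walls? That matters most for very dilute enzyme. Here we have roughly 0.07 mg/ml AdnAB in glycerol and reductant, so losses would have to be substantial, and roughly 0.25 mg/ml Dut is far too little for crowding.

Could Dut shield the DNA instead? There is enough of it relative to our 30 µM base pairs, but it would need to compete with a dedicated end-binding enzyme, and 250 mM NaCl weakens incidental binding. SDS then removes complexes that might shift the band. Nor should Dut drain the ATP, since it is highly selective for dUTP.

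We therefore expect essentially overlapping decay curves after ATP addition, with fitted rate constants equal within error and the no-AdnAB substrate remaining intact. Binding that leaves unwinding and cleavage unchanged would look just like no binding in this assay.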